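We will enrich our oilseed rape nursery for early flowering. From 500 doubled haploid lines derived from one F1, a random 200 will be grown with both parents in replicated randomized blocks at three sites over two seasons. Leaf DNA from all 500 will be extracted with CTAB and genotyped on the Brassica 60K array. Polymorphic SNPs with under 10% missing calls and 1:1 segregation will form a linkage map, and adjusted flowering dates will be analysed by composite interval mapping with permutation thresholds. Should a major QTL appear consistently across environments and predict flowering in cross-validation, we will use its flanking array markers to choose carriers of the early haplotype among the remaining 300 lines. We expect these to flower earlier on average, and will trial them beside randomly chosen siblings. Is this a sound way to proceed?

Marker selection is most dependable when the candidates share the ancestry of the mapping population, and yours are a random split of one doubled haploid family. The same two parental haplotypes segregate in both groups, so linkage phase carries over and population structure is unlikely to create a false association. The lines are also homozygous, which removes dominance as a complication. Two hundred lines should be ample to locate a major QTL.

Oilseed rape's closely related A and C genomes raise a more particular concern, because some array probes detect both copies, and homoeologous exchanges can confuse marker positions. Your call-rate and segregation filters should remove many such markers, while linkage mapping places the remainder by their inheritance in this cross. Requiring 1:1 segregation could leave gaps in truly distorted regions, but that would mainly risk missing a QTL, in which case you would not proceed to selection. Recombination near the QTL is a small concern, since a line carrying both early flanking alleles would usually need a double crossover to lack the early allele between them.

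Flowering loci can also behave differently depending on winter cold and day length. Three sites over two seasons, together with your requirement for a consistent effect, address this for nursery conditions resembling those trials. The estimated effect may be somewhat inflated by selecting the strongest peak, but that matters less for a major locus, and the final trial measures the gain independently.

Other loci will still segregate, so some carriers will flower late, which is compatible with your claim about the average. Roughly half the random siblings will also carry the early haplotype, making the expected advantage about half the difference between the two homozygous classes. That is the appropriate comparison for measuring enrichment.

I would go ahead as planned. Provided the QTL meets your stated conditions, I am confident that the risk of failing to shift average flowering earlier is low.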